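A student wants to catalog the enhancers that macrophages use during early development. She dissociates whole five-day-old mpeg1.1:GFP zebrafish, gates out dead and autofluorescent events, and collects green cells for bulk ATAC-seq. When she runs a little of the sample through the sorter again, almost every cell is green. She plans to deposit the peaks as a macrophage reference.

**Why does the usual purity check, rerunning for GFP, fall short?**
Metaphocytes, neutrophils, dendritic-like cells and NK-like cells also express *mpeg1.1*. They pass her gates and contribute their own peaks.

**What should she collect instead?**
She should try cells also positive for a second macrophage reporter, such as red *mfap4*.

**How will she know whether that works?**
Success is not assured. By qPCR, *epcam*, *mpx*, *flt3* and *eomesa* should fall relative to all green cells. She should then count leftover contaminants by in situ hybridization. Without validation, her catalog describes "mpeg1.1-positive cells."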